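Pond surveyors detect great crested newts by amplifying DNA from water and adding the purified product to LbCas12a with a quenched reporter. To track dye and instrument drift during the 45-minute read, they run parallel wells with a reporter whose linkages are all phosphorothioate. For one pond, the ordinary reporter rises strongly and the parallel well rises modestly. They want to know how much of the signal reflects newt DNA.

**1. What would be wrong with simply subtracting the parallel well?**

It would probably overstate drift and understate the newt signal. Newt DNA activates LbCas12a in both wells, and the active enzyme cuts even a fully phosphorothioate strand. Some or all of the modest rise may therefore be real detection. A fully 2′-O-methyl reporter has the same weakness. Neither has an established leak rate that could be used as a correction.

**2. Which reporter belongs in that well, and would a partly modified version do?**

The surveyors should use locked nucleic acid (LNA) at every nucleotide. Among these three chemistries, it alone gives full protection, perhaps because its rigid sugars fit the active site poorly, although that idea is untested. A partly locked strand is cut more slowly or at preferred positions. That helps someone who wants to direct a cut, but it spoils a drift control.

**3. How should they establish that the replacement survives?**

They need their own test, because the evidence rests on a few short oligonucleotides and has not been consistent across labs. First, they activate 50 nM LbCas12a and 50 nM guide with 20 nM newt target at 37 °C. They monitor 200 nM candidate and 200 nM plain DNA in separate wells, with and without target, past 45 minutes.

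Next, they compute the fraction cleaved, (F − F0)/(Fmax − F0). F and F0 are one reporter's readings with and without target. Fmax comes from completely digested DNA reporter of matching concentration and labels. A pass means zero within noise, alongside a strong DNA response.

Last, they take timed samples from a 500 nM reporter reaction, stop each at 65 °C for 10 minutes, and separate them on 20 percent polyacrylamide with 8 M urea. The intact band must remain, with no fragments. Switching to crude pond extracts, another Cas enzyme, or a longer or folded reporter calls for fresh validation.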